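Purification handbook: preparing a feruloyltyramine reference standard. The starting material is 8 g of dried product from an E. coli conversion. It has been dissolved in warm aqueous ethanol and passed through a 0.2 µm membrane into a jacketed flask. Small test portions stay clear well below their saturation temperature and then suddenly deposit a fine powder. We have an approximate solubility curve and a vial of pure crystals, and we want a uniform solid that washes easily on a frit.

Use an ordinary seeded cooling crystallization. Seeding is suspect when feruloyltyramine precipitates in a live culture and must be caught on a coarse filter that passes cells. There it can worsen filtration without raising titer. This solution has passed a 0.2 µm membrane, so it contains no cells, and cooling alone sets the supersaturation. That warning does not apply.

1. Hold the solution about 5 °C above its saturation temperature until it is completely clear. This dissolves stray particles that would start uncontrolled growth.
2. Cool to a few degrees below saturation, staying above the temperature at which the test portions clouded. Seeds can grow in this range while spontaneous nucleation remains slow.
3. Slurry about 80 mg of pure crystals, or 1% of the product mass, in a little cool solvent of the same composition and add them. Slurrying breaks up clumps and spreads the seed evenly.
4. Hold for 30–60 minutes with gentle stirring, and confirm that the crystals persist. If they dissolve, cool a little further and seed again, because the solution was not yet saturated.
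5. Cool at about 0.1–0.2 °C per minute to around 5 °C. Slow cooling lets existing crystals take up the product, whereas waiting for spontaneous nucleation would give the powder seen in the test portions.
6. Stir for another hour or two, then assay the liquid by HPLC. A steady concentration shows that growth has largely finished.
7. Collect the crystals by vacuum filtration and wash with a small volume of chilled solvent. This displaces impure mother liquor while dissolving little product.
8. Dry under vacuum to constant mass, since retained solvent would bias every standard weighed from this batch.
9. Check purity by HPLC and by a mass-based assay, and record the recovery. Keep some crystals to seed the next recrystallization.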